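X-ray crystallography is meant to show how a compound sits in a protein. With a quinoline N-oxide, however, the oxygen can move from nitrogen to carbon, probably because of the beam, so modeling the supplied compound gives the wrong isomer. Any energetic step may change what it is supposed to reveal, however pure the stock.

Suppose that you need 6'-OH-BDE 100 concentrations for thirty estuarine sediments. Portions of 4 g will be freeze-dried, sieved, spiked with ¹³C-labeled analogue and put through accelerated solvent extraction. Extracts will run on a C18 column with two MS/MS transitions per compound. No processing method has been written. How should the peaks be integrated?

Extraction corresponds to the beam, and the solvent standard to the supplied compound: it is a poor guide to what emerges. Extraction enhances conversion of both analyte and label into an unidentified OH-pentaBDE that elutes just ahead of the parent. Omitting it lowers recovery and can hide positives. Whereas the crystallographer reports the altered form, you want the original amount, so count both.

1. Measure the product's retention offset using an extracted matrix spike and a solvent standard.
2. Locate the pair in every injection's labeled channel, because sediment shifts retention.
3. Accept only native peaks that coelute with these and show the confirmation transition.
4. Divide the summed native areas by the summed labeled areas in standards, blanks and samples.
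5. Report native spike recoveries, since results may still be nearly twofold low.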